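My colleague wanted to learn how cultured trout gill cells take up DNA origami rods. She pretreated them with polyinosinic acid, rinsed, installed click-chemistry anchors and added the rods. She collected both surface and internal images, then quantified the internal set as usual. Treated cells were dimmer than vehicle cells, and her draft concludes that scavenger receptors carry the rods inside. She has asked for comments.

The conclusion needs the surface images. Pretreatment can leave fewer particles attached, even with click anchors, so expect those images to be dimmer too.

Subtract background and calculate treated over vehicle, per cell, for each channel. Similar decreases mean that poor attachment could account for the finding. A much steeper internal decrease suggests an entry defect. Because uptake does not track binding proportionally, verify it against vehicle cells with anchors diluted to give equal surface staining. Whether binding loss extends to fish cells is uncertain, and her existing images offer the first check.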